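When you test whether reactive oxygen species (ROS) drive starvation-induced filopodia, the antioxidant propyl gallate can mislead you. In U2OS cells deprived of glucose and serum, 20 µM propyl gallate increases filopodia number beyond starvation alone, without increasing length. If you rely on it and expect inhibition, you will wrongly reject ROS dependence.

The starvation response in these cells depends on H₂O₂. Catalase in the medium strongly inhibits it, and added H₂O₂ induces filopodia in fed cells.

One possible explanation for the enhancement is that propyl gallate mimics superoxide dismutase, converting extracellular superoxide into more H₂O₂. It could instead generate H₂O₂ by oxidizing in the medium, or make starved cells more responsive. Catalase abolishes the enhancement, but it also suppresses the underlying response, so this does not distinguish the explanations. Testing H₂O₂ directly works whichever is right.

One way to set up the assay is to label actin with LifeAct, rinse twice with PBS, and starve for two hours in glucose-free DMEM with 20 mM HEPES and 5 mg/mL BSA. Include a glucose add-back control to separate glucose loss from serum loss, and heat-inactivated catalase to control for added protein. Score number and length separately, because one can change alone.

The enhancement is not established for other cell lines, other responses, or dismutase mimics such as Tempol. In those cases, compare unstimulated cells with stimulated cells given vehicle, your antioxidant, or catalase. If only catalase inhibits, stop using that antioxidant to test ROS dependence. If both inhibit, keep using it. If neither does, confirm that your catalase blocks the effect of added H₂O₂, then test intracellular ROS before ruling ROS out.

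In fed, unstimulated U2OS cells, two hours with 20 µM propyl gallate leaves filopodia unchanged, so you can use it there without inflating counts. Antioxidant antifade mountants are also fine on fixed cells, which cannot form or retract filopodia.

To test ROS dependence in starved U2OS cells, use catalase instead of propyl gallate. Give separate fed cells 0.2 mM H₂O₂ for two hours to reproduce the response. Make your main comparison starvation with and without 60 µg/mL catalase, and expect catalase to strongly reduce filopodia formation.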